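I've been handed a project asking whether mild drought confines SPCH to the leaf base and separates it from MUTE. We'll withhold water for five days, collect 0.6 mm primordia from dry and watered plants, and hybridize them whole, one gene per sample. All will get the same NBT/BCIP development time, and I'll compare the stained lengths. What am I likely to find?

I'm being asked about extent, using a readout that also depends on strength. When a signal weakens, its faintest parts vanish first, so it can appear to retreat without having moved. Equal development times won't distinguish those possibilities.

Even in watered plants, the colour reaction can miss isolated SPCH cells beyond the basal zone, shortening the domain and understating its overlap with MUTE. Sensitivity is probably the reason. I might therefore see basal staining in both groups and overlook a real loss of apical cells. Or, if drought merely lowers transcript levels, I might see a shorter domain and wrongly call it confinement. Those drought outcomes are guesses, but either would spoil the comparison.

Both groups need mapping cell by cell with amplified fluorescence. I'll quench and block, detect DIG through a peroxidase-conjugated secondary, and develop with Alexa Fluor 488 tyramide under one set of conditions that leaves sense controls blank. Then come two days in ClearSee with 1% Calcofluor White, and base-to-tip confocal stacks at matched settings. For a dozen or more primordia per gene and treatment, I'll record the relative positions of positive cells, noting whether apical SPCH cells disappear or only grow dimmer.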